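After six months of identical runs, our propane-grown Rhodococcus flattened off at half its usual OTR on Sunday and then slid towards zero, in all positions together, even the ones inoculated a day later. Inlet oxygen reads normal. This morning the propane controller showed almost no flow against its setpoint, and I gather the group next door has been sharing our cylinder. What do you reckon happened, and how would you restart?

I reckon the cylinder ran empty, helped along by next door. Cultures of different ages failing together point to the shared feed, and the controller confirms that propane stopped arriving. Falling pressure would first cap the OTR and then starve the cells. You would get little warning, because propane holds its pressure until the last liquid has gone.

1. Weigh the cylinder against its stamped tare, and replace it if empty. If propane remains, ask what the neighbours changed, and look for a closed valve, altered regulator or tripped safety shutoff. Suspect the controller itself only if its inlet pressure is normal.

2. Check that their usage explains the loss, and leak-test the connections, including their branch. If you smell gas or a detector has tripped, isolate the supply and involve your safety contact before going further.

3. Start the air first, then bring in propane at your usual approved setting, with the mixture going to extraction until the flow settles. A starved controller sits wide open and can overshoot into the flammable range, so set it to zero before slowly opening the cylinder.

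4. Start new flasks from a healthy propane-grown preculture, or from frozen stock if the precultures shared the failed supply. If time is tight, also transfer the youngest culture at 5 to 10% into fresh medium and streak it for purity. Rhodococcus tolerates starvation well, but give it one full passage before collecting data.

5. Run your standard condition and compare its growth rate and peak OTR with your historical curves. Leaving an old flask connected is a useful extra check, since a rising OTR within a day or so would confirm simple starvation.

Keep the interrupted run's data only up to where the curves first left their usual shape, using the controller log to date that if you have one. To avoid a repeat, stand the cylinder on a scale suitable for the gas area, reorder at about a quarter full, and set a low-flow alarm.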